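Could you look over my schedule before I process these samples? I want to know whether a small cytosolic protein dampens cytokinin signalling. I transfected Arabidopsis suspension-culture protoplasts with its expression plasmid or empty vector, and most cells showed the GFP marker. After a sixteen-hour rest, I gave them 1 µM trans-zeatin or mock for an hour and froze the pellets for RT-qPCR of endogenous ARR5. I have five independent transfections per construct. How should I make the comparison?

Keep your schedule and process the pellets. An overnight rest causes trouble when the readout is live light from a transfected ARR5 promoter-luciferase plasmid. Basal light rises, presumably through accumulated protein, and hides most of the induction. That assay needs readings from about hour six, with ARR2 co-expressed to enlarge the response.

You are measuring endogenous RNA, so a pool of luciferase plays no part in your signal. Endogenous transcripts respond similarly at six and sixteen hours, and you have no reason to repeat the experiment earlier or add ARR2.

Extract the RNA, treat it with DNase and include controls without reverse transcriptase. Check primer efficiencies and use reference genes that stay stable under treatment. For each sample, calculate ΔCt = Ct(ARR5) − Ct(reference). For each transfection, ΔCt(mock) − ΔCt(zeatin) then gives log2 induction, assuming near-perfect amplification efficiency.

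Confirm that the empty-vector cells responded, and compare induction between constructs with transfections as the replicates. Inspect the mock levels too, and verify candidate expression. Untransfected cells will somewhat dilute any inhibition you observe.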